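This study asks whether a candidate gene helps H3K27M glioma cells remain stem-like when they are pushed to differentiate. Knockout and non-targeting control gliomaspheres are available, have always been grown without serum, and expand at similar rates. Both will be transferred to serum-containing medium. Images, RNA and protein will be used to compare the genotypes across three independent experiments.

The conventional analysis compares morphology and bulk markers after one or two weeks. At that stage both genotypes have usually attached, so even an important gene can appear dispensable. A sharp difference may emerge only after the die-off, when controls regrow spheres.

Our primary endpoint will therefore be floating spheres per flask at weeks four to five, with the day fixed beforehand by a control pilot. Each uncoated T25 will receive one million cells in DMEM/F-12 with 10% FBS, without B27 or growth factors. Cultures will remain unpassaged, and floating cells will be returned at every feed. The mean count from ten random fields will be multiplied by the ratio of flask area to field area. Each experiment will count as one replicate.

At week 10, target protein, OLIG1 and FN1 will be measured separately in spheres and adherent cells, because adherent controls can silence the target and mask the genotype effect.

Some lines never regrow spheres. If controls have none after a few months, we will declare the endpoint uninformative.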